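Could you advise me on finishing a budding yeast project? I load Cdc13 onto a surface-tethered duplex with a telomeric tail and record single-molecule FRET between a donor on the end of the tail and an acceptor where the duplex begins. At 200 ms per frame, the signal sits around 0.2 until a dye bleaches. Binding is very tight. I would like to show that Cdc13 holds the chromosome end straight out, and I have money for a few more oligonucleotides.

Spend the money on two more acceptor strands, labeled roughly four and eight base pairs inside the duplex, and leave your donor alone. A tail that bends back can land away from your present acceptor and still read low, however tightly Cdc13 binds. FRET is so steep that closing a gap from about 5.8 to 3.7 nm raises it from 0.4 to 0.9, assuming a Förster radius of 5.4 nm.

Run all three substrates in the same buffer at 100 ms per frame or faster, each with and without protein, because their baselines will differ. Look through a few hundred traces apiece for short spikes, which histograms bury. Report the fraction that fluctuate and compare the FRET ranges of those molecules. The highest excursions roughly mark where the tip comes closest, and that need not be the deepest site.

Any spikes should persist after you flush out free Cdc13 and should not depend on its concentration. Confirm that competitor DNA does not strip the protein.

This approach rests on POT1 in vitro, so your tail may really be extended. The additional positions will test that.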